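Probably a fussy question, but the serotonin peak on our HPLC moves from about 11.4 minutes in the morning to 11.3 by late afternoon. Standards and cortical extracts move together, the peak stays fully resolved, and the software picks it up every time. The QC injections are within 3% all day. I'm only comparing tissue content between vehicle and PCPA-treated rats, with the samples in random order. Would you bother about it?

No, I wouldn't. A shift of 0.1 minutes is under 1%, which is ordinary over a day and usually reflects the column warming slightly with the room. Your standards track the extracts, the peak stays resolved and the QCs hold within 3%, so both identification and quantification are sound. Random order also keeps any small drift from favoring either group.

Carry on with the same method and QC schedule. I'd only revisit it if the peak began approaching the edge of its detection window or merging with a neighbor, or if the QCs left your acceptance limits.

Since PCPA can make serotonin peaks very small, a spare minute is better spent checking that your lowest samples have sensible integration baselines and sit above your lowest standard.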